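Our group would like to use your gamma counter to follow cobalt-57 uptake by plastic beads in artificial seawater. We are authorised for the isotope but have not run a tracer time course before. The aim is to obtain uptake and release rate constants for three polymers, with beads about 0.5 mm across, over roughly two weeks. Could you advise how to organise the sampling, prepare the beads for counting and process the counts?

I would run one week of uptake and one of release, counting the same beads repeatedly, since counting is nondestructive. Use triplicate bottles per polymer plus bead-free controls for wall losses. Start with about 0.5 g of presoaked beads in 100 mL at 100 Bq/mL, shaken in darkness at constant temperature. Equilibrate the spike overnight and check the pH, as stocks are acidic. Run a two-day pilot first, because clean plastics may take up very little cobalt. Keep depletion below 10%.

Sample at 2, 5, 15 and 30 minutes, then 1, 3, 8, 24, 48, 96 and 168 hours, taking 1 mL of water too. Collect the beads on mesh, rinse for ten seconds in unlabelled seawater, blot, count in a fresh tube and return them. A momentary dip measures carryover. Use separate bottles for early points. For release, repeat the schedule in clean seawater, replacing it each time.

Count at roughly 100 to 160 keV with matched sample heights, aiming for 10,000 counts (1% precision). Subtract background and compare with a stock standard in every run, which corrects for efficiency and decay (half-life 272 days).

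Divide Bq/g of beads by Bq/g of water to get q. Fit uptake to a plateau by nonlinear regression with q = qe − (qe − q0)exp(−kt), leaving q0 free and omitting (0,0), since fast initial diffusion can otherwise inflate k severalfold, differently for each polymer. If early points still misfit, model that transient explicitly. The release constant is k and the uptake constant is k·qe. Check k against your release curve, adding a slow compartment if it shows a persistent tail.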